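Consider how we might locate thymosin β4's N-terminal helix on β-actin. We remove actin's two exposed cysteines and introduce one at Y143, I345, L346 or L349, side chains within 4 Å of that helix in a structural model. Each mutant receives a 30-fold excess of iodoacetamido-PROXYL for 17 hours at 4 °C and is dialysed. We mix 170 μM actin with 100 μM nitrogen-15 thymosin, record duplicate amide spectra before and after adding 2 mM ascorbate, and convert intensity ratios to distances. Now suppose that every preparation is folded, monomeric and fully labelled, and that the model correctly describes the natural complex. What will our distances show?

If I imagine these distances coming out wrong despite folded, monomeric, fully labelled actin and matching duplicates, what have I left unchecked? Incomplete reduction could lengthen them, but 2 mM ascorbate is about a twelvefold excess over label and should suffice given time. More importantly, none of those checks tells me whether thymosin still binds the labelled actin in its natural way.

That takes me back to the choice of sites. Y143, I345, L346 and L349 line the hydrophobic cleft between subdomains 1 and 3. If the model is right, side chains within 4 Å of the helix form the surface it packs against. Each mutant loses one of those contacts and gains a bulky nitroxide on a linker, reaching roughly 8–10 Å into space the helix needs. The helix folds only on binding and is weakly held, so I think disruption is likely, although an individual site might tolerate it.

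Would the high concentrations rescue it? With a natural dissociation constant of roughly 1 μM, about 99% of the thymosin is bound. A hundredfold weakening leaves about half bound, and a thousandfold about 13%. Even high occupancy wouldn't reassure me, because thymosin could stay attached through its central and C-terminal segments while the helix lifts away. Ascorbate leaves the label's bulk in place, so the reference spectrum shares the same disturbance.

I therefore expect distances that fail to reproduce the correct model, mostly too long and inconsistent between sites, perhaps with patches of strong broadening from brief close encounters. They would describe a helix displaced by our labels. I would move the labels to exposed positions outside the footprint, roughly 15–20 Å from the helix, which also avoids the complete signal loss caused by a very close label. Before converting ratios, I would check that each reduced, labelled actin gives the same thymosin spectrum and affinity as unmodified actin.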